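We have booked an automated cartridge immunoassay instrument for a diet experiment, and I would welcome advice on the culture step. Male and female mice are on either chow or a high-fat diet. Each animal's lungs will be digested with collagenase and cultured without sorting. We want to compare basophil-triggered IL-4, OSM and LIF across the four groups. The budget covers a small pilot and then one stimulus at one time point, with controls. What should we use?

The tempting first choice is a day with Ba13, a familiar basophil activator directed at CD200R3. That could waste your cartridges. At 1 µg/mL it can leave lung digests at control levels despite expression of the receptor's transcript, whichever instrument reads the samples.

Make your one stimulus anti-FcεRIα (MAR-1) at 1 µg/mL, and your one time point 3 hours. At 24 hours you would face more spontaneous secretion and miss the LIF response.

For each mouse, prepare MAR-1, isotype and medium-only wells, each holding one million cells in 200 µL of DMEM with serum. Skip priming and IgE loading. Assay the supernatants, make sure IL-4 rises over isotype, and compare groups using each animal's own background. Count basophils too, in case diet changes their frequency. Other cells may contribute, so a basophil-specific claim will need depletion or purification.

Spend the pilot on both antibodies at both times. Support for this choice is narrow and reports conflict, so see whether it holds in your mice.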